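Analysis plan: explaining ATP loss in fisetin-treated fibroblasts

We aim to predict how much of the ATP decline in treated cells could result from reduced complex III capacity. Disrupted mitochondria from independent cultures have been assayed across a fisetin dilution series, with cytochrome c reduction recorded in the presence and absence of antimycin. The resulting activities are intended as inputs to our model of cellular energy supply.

Before modelling, we will display total (T), antimycin-insensitive (B) and sensitive (S = T − B) rates together in absolute units. Changes from each culture's vehicle will be partitioned as ΔS = ΔT − ΔB, with confidence intervals. Fisetin's redox reactions could raise B while T holds, so even concentration-matched correction could feed the model a nonexistent enzyme defect. Declining T with stable B will count as support for inhibition. Losses involving rising B will be treated as unresolved, and capacity will be lowered in the model only after independent confirmation by respirometry.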